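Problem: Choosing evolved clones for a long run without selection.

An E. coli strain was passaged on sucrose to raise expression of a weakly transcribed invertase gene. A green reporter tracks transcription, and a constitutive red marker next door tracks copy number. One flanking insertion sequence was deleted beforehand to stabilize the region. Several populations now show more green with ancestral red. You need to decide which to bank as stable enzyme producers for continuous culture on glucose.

Action: Count copies of the invertase gene before banking anything. Increased red supports amplification, but ancestral red does not establish a single copy.

Reason: The deletion closed only the commonest route to duplication. Repeat-independent duplications can still outcompete the few useful promoter substitutions. Sucrose rewards invertase alone, so a duplication that stops short of the red gene is selected however small the gap. The resulting array expands or collapses at around 10^-3 to 10^-1 per generation, so your supposedly stable producer could fade on glucose.

Procedure:

1. Streak each candidate population. Pick one bright green colony and one resembling the parent, keeping unselected growth brief.
2. Run qPCR on invertase and a distant single-copy locus, checking that both efficiencies are near 100%. Calculate ΔCt as invertase Ct minus reference Ct, then subtract the parent's ΔCt to get ΔΔCt. Copy number is 2^(−ΔΔCt). Parental replicates set the single-copy range.
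3. Sequence the promoter in those same clones.
4. Measure green fluorescence after brief growth in nonselective medium, so growth differences do not distort it. Subtract background, calculate the fold increase over the parent, and divide by copy number.
5. Read extra copies with a ratio near one as amplification alone. A clearly higher ratio suggests a mutation as well, but part of that clone's output still depends on unstable copies.
6. Leave single-copy clones with parental promoters unassigned while you look further upstream and for trans-acting changes.
7. Rebuild candidate promoter mutations in the parent to confirm their effect. Sequence junctions to establish amplification boundaries.

Bank single-copy clones with confirmed mutations. If none turns up, measure growth on sucrose against inducible invertase expression. An early plateau means amplification alone may satisfy your selection. Evidence on how often each route wins is narrow, so let your own clones supply the proportions.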